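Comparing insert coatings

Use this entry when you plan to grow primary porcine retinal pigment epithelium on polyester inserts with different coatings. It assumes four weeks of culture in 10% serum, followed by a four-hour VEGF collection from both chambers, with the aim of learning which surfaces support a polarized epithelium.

A quick VEGF ranking would wrongly call laminin and poly-D-lysine unpolarized. Their basal:apical ratios run roughly flat and reversed, respectively, while bestrophin-1 (BEST1) sits basolaterally.

1. Image BEST1 in 10 µm cryosections at 63×, because this shows membrane polarity directly.
2. Divide basolateral by apical intensity, each per area. Values exceeding one indicate correct enrichment.
3. Weigh resistance and morphology, since staining distinguishes few coatings.
4. Default to laminin, lowering serum to 5% after three days for higher resistance. Recheck BEST1 in that medium, and keep laminin if it passes.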